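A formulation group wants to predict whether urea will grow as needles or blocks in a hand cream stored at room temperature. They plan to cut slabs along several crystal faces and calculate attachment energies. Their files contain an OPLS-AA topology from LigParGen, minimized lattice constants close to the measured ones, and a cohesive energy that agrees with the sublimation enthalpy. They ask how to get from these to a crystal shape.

Shape follows from attachment energies, which presuppose a stable lattice. Electrostatic attraction scales as q₁q₂/r, so LigParGen's much stronger urea charges effectively define a different force field from tabulated OPLS-AA. They probably explain why its crystal becomes dense and amorphous at room temperature. Minimization crosses no barriers, and disordered molecules still bind tightly, so both existing checks can pass regardless. Before cutting slabs, therefore, simulate 5 × 5 × 5 cells with each parameter set for at least 10 ns at ambient temperature and pressure, with independent axes. Proceed only where the experimental packing survives.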